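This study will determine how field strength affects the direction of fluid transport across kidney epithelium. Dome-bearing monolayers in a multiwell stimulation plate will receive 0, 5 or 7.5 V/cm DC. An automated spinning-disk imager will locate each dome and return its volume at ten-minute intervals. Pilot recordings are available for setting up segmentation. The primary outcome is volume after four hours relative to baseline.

Transport will be inferred only from domes in verified stationary regions, because field-driven monolayer migration can deflate domes that would otherwise inflate. At each field strength, we will titrate the PI3K inhibitor LY294002 to stall migration, starting near 25 µM and avoiding reversal at higher doses. One local speed cutoff, derived from shams blind to volume, will govern all wells. Qualifying domes will be compared with dose-matched shams; migrating domes will be reported separately.

We expect filling despite the basal-facing lumen. Since evidence is limited and the drug may affect transport, we will check volume change against speed and report direction only.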